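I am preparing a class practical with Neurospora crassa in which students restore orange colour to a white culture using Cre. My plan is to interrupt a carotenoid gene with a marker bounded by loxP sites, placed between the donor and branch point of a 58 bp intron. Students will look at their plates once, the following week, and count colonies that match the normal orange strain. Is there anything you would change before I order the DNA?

Your intron is only 58 bp long, and Cre will leave at least 34 extra bases in it. That can markedly reduce gene function without touching a splice signal, possibly because loxP folds into a hairpin. Students could then record successful excisions as failures because the colonies colour late or weakly.

Order arms that join about 7 bp upstream of the confirmed start codon, with no bases deleted. The intact cassette should give white cultures from there too, and the remnant is more likely to allow normal orange. Use directly repeated sites, keep linkers minimal, and make sure the remnant creates no start codon.

Rehearse before term, since this recommendation has a slim basis and has not held consistently across labs. Confirm that the purified parent is white, apply Cre, and identify several excisants whose flanking PCR product is the native length plus the scar. Grow them with the parent and wild type from equal inocula under the same light. Choose the class's viewing day and colour standard from their timing and shade.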